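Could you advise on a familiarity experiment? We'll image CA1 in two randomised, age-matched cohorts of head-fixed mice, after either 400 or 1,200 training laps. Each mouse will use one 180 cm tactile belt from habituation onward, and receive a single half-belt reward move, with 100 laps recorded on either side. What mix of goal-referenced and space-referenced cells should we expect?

Reply: Unequal sampling might seem a concern, but both cohorts contribute 200 test laps.

Comparisons of familiarity often conceal a difference in order, because the less familiar setting comes later and inherits earlier learning. In CA1, a second belt can bring a goal bias that survives matched training, although labs differ and anyone switching belts should check for it. That requires a second environment, however, and your mice only ever have one.

Go ahead as planned. Expect both classes and possibly many intermediate cells, in proportions that depend on your setup. Classify cells with reliable fields in both blocks by their circular peak shift, report all three fractions per mouse, and read a cohort difference as an effect of training length.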